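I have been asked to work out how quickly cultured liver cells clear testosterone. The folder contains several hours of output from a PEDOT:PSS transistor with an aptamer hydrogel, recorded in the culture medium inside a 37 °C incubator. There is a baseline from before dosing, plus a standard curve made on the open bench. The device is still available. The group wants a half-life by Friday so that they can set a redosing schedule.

A half-life needs concentrations, so does that curve apply inside the incubator? Testosterone is uncharged, which means I am really watching the aptamer change shape. Warm DNA may start from a different conformation, and its signal could shrink, vanish or flip with binding intact. I could mistake a silent sensor for slow clearance. Subtracting the predose baseline won't help. I know of reversal only for cortisol aptamers, so I need to measure this one.

My priority is to recalibrate this device at 37 °C in cell-free medium. I'll wait for a stable baseline, then step up the testosterone every 15 minutes or so, in triplicate, with a nonbinding strand as a control. Repeating at 30, 35 and 39 °C will show whether a silent window lies nearby.

I'll fit S = Smax·c/(K + c), preserving the sign of the output change S. If the 37 °C response is solid, I'll convert unsaturated readings with c = K·S/(Smax − S). If ln c then falls linearly with slope −k, the half-life is ln 2/k. If the sensor is silent there, we must repeat the culture with another aptamer.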